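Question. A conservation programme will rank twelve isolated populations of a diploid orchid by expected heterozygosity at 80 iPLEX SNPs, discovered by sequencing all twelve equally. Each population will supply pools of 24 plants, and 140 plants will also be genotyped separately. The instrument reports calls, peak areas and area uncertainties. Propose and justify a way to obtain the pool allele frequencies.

Model answer. Markers chosen from one population commonly bias such rankings, but discovery here covers all twelve evenly. More important is that evenness is being measured from a pair of signals. Background added to the empty member of a pair always makes it look more even, so the error persists however many pairs are averaged.

The empty member in this survey is an allele that a population has lost. iPLEX often reports a small area for such an allele, probably from baseline noise. A fixed locus misread as a frequency of 0.9 acquires an expected heterozygosity of 0.18. The most depleted populations would be flattered most, and might be denied help.

Begin by subtracting each peak's area uncertainty from its area, in both single plants and pools, to give x for A and y for B. Exclude assays where the sum falls below about 3, replace remaining negatives with zero, and find p = atan2(y, x)/(π/2), using radians. This can draw scattered homozygotes together while leaving heterozygotes nearly alone. The benefit is not established for every panel, so compare cluster plots with and without it. Also check a pool against its individually typed members, since weak real peaks from rare alleles could disappear.

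Finally, calculate mean p for AA, AB and BB plants at each SNP. Adjusting for heterozygote imbalance alone would leave false diversity wherever a homozygote mean lies well inside the range. Assign the three means frequencies of 0, 0.5 and 1, interpolate each pool between its neighbouring means, and clamp values beyond the outer two.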